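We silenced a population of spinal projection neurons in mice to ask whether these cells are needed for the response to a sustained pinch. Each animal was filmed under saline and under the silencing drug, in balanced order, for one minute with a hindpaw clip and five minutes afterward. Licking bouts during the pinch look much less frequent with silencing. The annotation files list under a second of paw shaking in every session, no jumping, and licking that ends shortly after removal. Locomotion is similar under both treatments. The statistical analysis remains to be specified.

Most analysts would begin with a paired comparison of licking bouts, and that is appropriate for these recordings.

A fall in licking is ambiguous when a mouse might have traded it for vigorous shaking. In that case the animal may be responding more strongly, and it tends to keep licking long after the clip is gone. Our annotations exclude this reading. Less than a second of shaking cannot crowd licking out of a full minute under either treatment. There is also no jumping to take its place, no prolonged licking afterward, and no sign of impaired movement.

The primary outcome will therefore be licking bouts during the pinch. For each mouse, we will subtract the saline count from the silencing count, plot the paired values, and report the mean difference with its confidence interval. A two-sided paired permutation test will assess the difference. No combined behavior score or further scoring is needed. A reliable decrease will be taken as evidence that these neurons contribute to the response to sustained mechanical pain.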